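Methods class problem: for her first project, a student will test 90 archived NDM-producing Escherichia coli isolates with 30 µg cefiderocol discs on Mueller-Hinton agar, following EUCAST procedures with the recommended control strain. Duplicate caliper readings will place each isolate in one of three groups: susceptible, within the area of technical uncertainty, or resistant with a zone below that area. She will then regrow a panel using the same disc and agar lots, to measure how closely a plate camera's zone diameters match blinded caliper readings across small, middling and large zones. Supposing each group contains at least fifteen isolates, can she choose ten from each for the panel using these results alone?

What matters is whether these results can give her a panel spanning the zone sizes she wants to compare. Her groups are defined by diameter, using the same method, so they are directly relevant to that purpose.

One possible objection is that cefiderocol disc results can disagree with broth microdilution, particularly in NDM producers and near the breakpoint. That would matter if she were claiming true susceptibility or evaluating the disc test. She is comparing two ways of measuring a zone, however, and an isolate with a misleading zone still provides a perfectly good zone to measure. Reference MICs would add nothing to that comparison.

Zones may also change on regrowth. Cefiderocol is sensitive to the medium, including its iron content, but she is keeping the disc and agar lots and running the control strain. Ordinary variation of a millimetre or two will move some isolates across the narrow uncertainty band, and an occasional isolate could shift further by losing its plasmid. Neither undermines agreement, because the camera and calipers will both read the new plates.

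Colonies within zones can make the edge hard to define, but that is a real difficulty for a camera reading cefiderocol plates, and it belongs in the test. Coverage could be uneven if the resistant isolates she picks all have no zone, or the susceptible ones all sit just above the cutoff. She already has every diameter, though, and at least fifteen candidates per group, so she can see the available range and choose across it. Deliberate sampling would distort a resistance prevalence estimate, but she is not making one.

So yes, there is little risk in selecting from these results alone. She can take ten from each group, spread across the recorded diameters, and proceed as planned.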